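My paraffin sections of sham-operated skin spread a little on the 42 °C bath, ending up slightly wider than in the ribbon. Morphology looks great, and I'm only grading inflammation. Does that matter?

No, that's normal and won't affect your inflammation grading. Sections get compressed a little as they are cut, and the warm water lets them relax back towards the size of the block face, so they usually end up slightly larger than they were in the ribbon. A 42 °C bath suits standard paraffin, and good morphology tells you that they aren't overspreading.

Keep your current settings, and pick sections up once the wrinkles have gone, treating sham and experimental samples alike. If you ever see collagen bundles pulling apart or the fat breaking up, shorten the float or lower the bath by a couple of degrees. Otherwise, go ahead and score them.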